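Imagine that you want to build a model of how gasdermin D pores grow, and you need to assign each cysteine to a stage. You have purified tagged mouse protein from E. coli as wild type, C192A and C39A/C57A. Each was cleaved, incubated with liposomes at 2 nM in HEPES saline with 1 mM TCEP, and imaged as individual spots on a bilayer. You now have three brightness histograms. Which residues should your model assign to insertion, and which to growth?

The detail that should stop you is millimolar TCEP beside nanomolar protein. We add it to look after cysteines, yet here it can suppress stable membrane association, as can DTT and 2-mercaptoethanol. Your wild-type reference may therefore be impaired, and its histogram need not warn you, because protein that fails to insert can leave with the wash.

So first, move to neutral HEPES saline with no reductant. You need no peroxide either. Divide the reductant concentration in each stock, including the caspase, by its dilution factor. Exchange buffers where needed, and titrate whatever you cannot avoid, because nobody has established a safe dose.

Second, ask what is on those cysteines. Even bacterial protein can be S-acylated, chiefly on Cys192. Cap free thiols with N-ethylmaleimide, open thioesters with hydroxylamine, capture what is exposed and immunoblot. Your controls are C192A and a sample spared the hydroxylamine.

Third, let 2 nM cleaved protein sit for an hour with phosphatidylcholine liposomes carrying 1 mol% PI(4,5)P2, and then form bilayers. If they are crowded, dilute after the incubation, since diluting earlier changes the sizes.

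Fourth, and above all, count spots per area, corrected for that dilution. Include uncleaved protein and wild type with 1 mM TCEP, expecting fewer spots from each. The literature is mixed here, so make this comparison in your own hands.

Fifth, fit Gaussians at whole-number multiples of one fluorophore's brightness, and account for tags that never light up.

Now you can model, using density to inform insertion and size to inform growth. On preformed bilayers, your two mutants can reach normal density yet stall at dimers and trimers, and both permeabilize liposomes poorly. Losing all three cysteines prevents insertion. Notice that C192A still binds, so loss of acylation alone cannot readily explain what TCEP does. Leave that mechanism open in your model.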